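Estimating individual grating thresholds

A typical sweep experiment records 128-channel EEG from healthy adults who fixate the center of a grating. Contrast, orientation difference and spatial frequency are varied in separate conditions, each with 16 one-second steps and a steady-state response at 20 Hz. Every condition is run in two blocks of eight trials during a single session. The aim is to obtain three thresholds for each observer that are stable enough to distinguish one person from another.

Threshold precision is governed by the ratio of response to noise, so the reference should be chosen on that basis. The conventional whole-head average protects amplitude but does little to suppress activity common to the posterior scalp. It can also spread remote artifacts into occipital channels. A local reference often cancels enough of this noise to outweigh the signal it removes.

1. Interpolate defective channels, as errors in a five-electrode reference are poorly diluted. Verify that the average-referenced response has a compact maximum near Oz.

2. Re-reference every channel to the mean of Oz, O1, O2, POz and Iz. The result at Oz is 0.8 × [Oz − (O1 + O2 + POz + Iz) / 4], an approximate Laplacian. The constant has no effect on z.

3. Form a time-domain average of the trials at each step and obtain its amplitude spectrum.

4. Compute z = (A − M) / S. Here A is the 20 Hz amplitude, and M and S are the mean and standard deviation of six bins on either side, omitting 19 and 21 Hz.

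5. For each observer and condition, retain the electrode whose mean z is largest over the eight most visible steps. The five reference waveforms sum to zero and must not be averaged.

6. Order the steps from most to least visible. The threshold is the last nonsignificant step preceded by at least three values above 2.33 among the four steps before it.

7. Duplicate the analysis with the whole-head average. For each stimulus type, compare z-scores, failed estimates and between-block ICC(3,1), resampling observers to obtain bootstrap intervals on the differences.

Limited evidence supports better within-session reliability for contrast and orientation. A similar gain should not be assumed for spatial frequency or across days, nor when responses are broad or lateralized or noise is largely independent between electrodes. EEG thresholds may also understate behavioral sensitivity and track it poorly, so perceptual use requires its own validation.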